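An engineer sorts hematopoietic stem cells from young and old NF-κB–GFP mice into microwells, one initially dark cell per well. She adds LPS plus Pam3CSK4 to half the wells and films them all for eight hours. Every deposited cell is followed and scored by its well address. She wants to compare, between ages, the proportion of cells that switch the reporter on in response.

Begin with how a positive count arises. Suppose cells become detectably green at rate a, lose GFP at rate d, and leave the counted population at excess rate e once activated. While the positive fraction f is small,

df/dt ≈ a − (d + e)f,

which settles at f ≈ a/(d + e).

In a marrow snapshot gated on stem cell markers, differentiation may raise e, and weak chronic activity may never contribute to a. The fraction could then fall with age despite greater basal signaling, making endogenous readouts necessary.

Here, membership is fixed by well address. A cell stays counted whatever markers it loses, so e = 0. Filming records each switch even if GFP later fades, and detectable switching is itself the quantity wanted. The ordinary proportion therefore applies:

p = starting cells that turn green / all starting cells.

For each mouse, calculate p in stimulated wells and subtract p in untreated wells. Compare these differences between ages, with mice as the replicates. A lower value means that fewer cells switched the reporter on in response.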